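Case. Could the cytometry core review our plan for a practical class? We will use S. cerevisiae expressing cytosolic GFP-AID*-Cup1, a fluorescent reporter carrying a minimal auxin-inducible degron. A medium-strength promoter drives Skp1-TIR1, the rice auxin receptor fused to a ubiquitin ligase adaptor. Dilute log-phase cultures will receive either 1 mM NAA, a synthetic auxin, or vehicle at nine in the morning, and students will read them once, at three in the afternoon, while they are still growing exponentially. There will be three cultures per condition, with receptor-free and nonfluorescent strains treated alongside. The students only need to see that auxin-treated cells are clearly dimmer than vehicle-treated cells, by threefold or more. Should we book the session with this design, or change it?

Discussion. Let's follow the reporter from nine until three and see whether anything keeps the treated cells bright. NAA has to enter first. It is a weak acid, ordinary acidic yeast medium favours its uptake, and I know 1 mM as a customary working dose in yeast. It is also fairly stable, so I would not expect it to run out in a dilute culture within six hours.

Inside, it brings the degron to TIR1, which is already joined to its ligase adaptor. The reporter is cytosolic and accessible to the proteasome. Could the degron be removed while fluorescent GFP survives? GFP can resist unfolding in some fusions, but degron-tagged GFP is generally degraded well in yeast, and nothing here points to an exception. Cup1 is a small fusion partner in this construct, so its name implies no need for copper induction.

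Depletion by this system usually takes tens of minutes to a couple of hours. Six hours should be ample, and several doublings will also dilute the starting protein. New reporter is still being made, but much of it should be destroyed before it matures. A rebound as cultures approach saturation would concern me, except that yours will still be growing exponentially.

What about the vehicle cells? TIR1 can cause some degradation without auxin, which could push them towards autofluorescence and compress the difference. That is the most plausible remaining risk, but moderate receptor expression gives no particular reason to expect severe leakage. Your receptor-free strain will show its extent, and the nonfluorescent strain will show the floor.

At the cytometer, NAA could conceivably alter cell size, background or GFP brightness through acidification. Those effects would also appear in the control strains treated alongside, so they would not be mistaken for receptor-dependent degradation. A single reading loses the kinetics, but the students only need an endpoint, and three cultures are enough for a large effect.

I am fairly confident they will see at least a threefold drop. Book the session with the design as it stands.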